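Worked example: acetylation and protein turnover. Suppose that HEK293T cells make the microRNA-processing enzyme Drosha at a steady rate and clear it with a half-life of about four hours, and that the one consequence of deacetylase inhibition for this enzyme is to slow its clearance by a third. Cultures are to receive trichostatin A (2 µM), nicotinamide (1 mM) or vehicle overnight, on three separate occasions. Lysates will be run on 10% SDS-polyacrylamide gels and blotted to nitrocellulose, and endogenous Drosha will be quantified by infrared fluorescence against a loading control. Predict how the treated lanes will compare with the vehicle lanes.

At steady state, the amount of Drosha equals its synthesis rate divided by its clearance rate constant. Slowing clearance by a third lengthens the half-life from four hours to six and raises the eventual level to 1/(2/3), or 1.5 times the starting value.

Deacetylase inhibitors also act on histones, so could extra Drosha mRNA contribute? That would require synthesis to change, and here slower clearance is the only effect on this enzyme, so transcription adds nothing to the prediction.

The approach to the new level follows the new half-life. Taking overnight as roughly 16 hours, about 2.7 half-lives pass, completing around 85% of the rise. The level is therefore about 1 + (0.5 × 0.85), or 1.4. Infrared fluorescence within its linear range should reveal a change of this size across three experiments, with some scatter.

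Provided each drug slows clearance as supposed, both the trichostatin A and nicotinamide lanes will show a Drosha band, near 160 kDa, roughly 1.4 times as intense as vehicle after normalisation.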